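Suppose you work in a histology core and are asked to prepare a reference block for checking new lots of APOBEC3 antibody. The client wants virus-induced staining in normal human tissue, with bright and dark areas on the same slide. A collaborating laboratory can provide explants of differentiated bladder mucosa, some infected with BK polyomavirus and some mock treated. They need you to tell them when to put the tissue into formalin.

Most of us would ask for it as soon as viral staining is strong, while the architecture is still perfect. That block could make a good antibody look useless. Urothelium can carry abundant large T antigen and VP1 at two weeks while showing hardly any APOBEC3. The staining you want develops as infected cells break down and are expelled.

So request fixation at around three weeks, with matched mocks. Survey several levels for inclusions, dissolving nuclei and VP1-positive cells lifting away from preserved epithelium. Next, double-label with a viral marker and a trusted APOBEC3 lot, alongside a known positive sample. Assess the infected cells, the cells bordering them and remote epithelium against the mock. The virus-negative border should supply most of your bright cells, so mark those areas for comparing lots on consecutive sections.

This schedule comes from limited observations in ureter, and you must verify it in bladder before issuing the block. Extend the next culture if extrusion has not begun and the mocks remain healthy. Shorten it if little epithelium survives.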